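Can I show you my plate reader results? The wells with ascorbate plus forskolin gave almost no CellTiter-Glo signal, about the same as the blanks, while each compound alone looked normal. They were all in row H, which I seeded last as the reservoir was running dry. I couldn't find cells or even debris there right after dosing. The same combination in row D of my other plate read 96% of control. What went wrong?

Those row H wells almost certainly never received cells. The reservoir was running dry, so the tips probably drew air or very little suspension. Cells killed that quickly should have left bodies or debris, and you saw neither right after dosing. The same combination reading 96% in row D also argues against both toxicity and interference with the luciferase.

Exclude the wells as a seeding failure and record the microscope observation as your reason. Check any other wells filled on that last pass too, since partial seeding can look like a modest drug effect. The rest of the plate is usable if its controls and replicates look normal. If the exclusion leaves you short of replicates, add the combination to your next run alongside vehicle and each compound alone.

A few small changes will keep it from recurring:

- Make about 20% more suspension than you need, with at least 2 mL spare for the reservoir. For a full 96-well plate at 100 µL per well, 12 mL is comfortable.
- Mix the suspension every row or two, because cells settle quickly, and check that all tips fill to the same height. A V-bottom reservoir helps when cells are scarce.
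- Look at the first and last rows under the microscope before dosing, while you can still reseed.
- Spread each condition's replicates across different rows, so one bad pass can't remove a whole treatment.

On the evidence from row D, ascorbate plus forskolin is well tolerated at these doses, so you can carry on without changing either concentration.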